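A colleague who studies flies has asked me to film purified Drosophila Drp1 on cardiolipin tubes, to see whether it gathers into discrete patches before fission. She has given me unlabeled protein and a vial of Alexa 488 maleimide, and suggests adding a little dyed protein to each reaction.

Unlabeled protein could conceal a dead probe, so I will test each candidate alone beside wild type. It must stay on washed tubes and hydrolyze GTP clearly faster with cardiolipin liposomes than without. In human isoform 3, standard Alexa 488 maleimide labeling essentially abolishes that stimulation, while BODIPY-FL iodoacetamide can preserve it but may cause aggregation. GFP impairs either end, though C-terminal mEGFP mixed 1:1 with unlabeled protein can work. Findings differ among labs and may not transfer to flies, so I must compare probes myself.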